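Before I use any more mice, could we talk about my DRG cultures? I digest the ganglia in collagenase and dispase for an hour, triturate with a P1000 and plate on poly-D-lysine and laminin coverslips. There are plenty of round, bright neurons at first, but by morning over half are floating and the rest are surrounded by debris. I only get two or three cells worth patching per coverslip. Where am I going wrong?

My first suspect is trituration damage, probably because the ganglia are underdigested and need too much force. Injured neurons can look bright at plating and die overnight, leaving that debris.

Trim the roots, keep the ganglia cold during dissection, and use fresh enzyme aliquots, around 2 mg/ml collagenase and 2.5 mg/ml dispase at 37 °C. Triturate with fire-polished, serum-coated glass pipettes of decreasing bore, five to eight slow passes each, without bubbles. Collect the released cells between rounds. If the ganglia resist, digest for another 15 minutes. Spin through 15% BSA at about 200 to 300 g for ten minutes to remove debris.

Poor attachment is the other likely cause, so test the floaters with trypan blue. Live ones point to the coating, while dead ones favour damage. Rinse the poly-D-lysine thoroughly, apply laminin at 10 to 20 µg/ml for two hours, and never let it dry. Plate in a 50 µl drop for 60 to 90 minutes before gently adding warm medium with serum or B27.

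One mouse can test both ideas if you split its ganglia between old and gentle trituration, then plate each on old and freshly prepared coatings. Patch some at four to six hours, so you get recordings even if overnight survival is still poor.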